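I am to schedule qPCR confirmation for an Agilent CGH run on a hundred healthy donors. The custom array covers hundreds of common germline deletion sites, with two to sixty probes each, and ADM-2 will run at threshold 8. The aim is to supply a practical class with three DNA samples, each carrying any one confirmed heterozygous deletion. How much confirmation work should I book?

My workload depends on a list cut by a fixed score, and such cuts can silently remove real cases of one kind. Here, variants covering few probes may barely clear 6, while long, shallow artifacts can clear 8. For a diagnostic screen or frequency survey, losing perhaps half the true calls would send me to permissive calling, amplitude filtering and inspection.

That loss may well happen here, but it matters only if I need completeness or a representative sample. Any three deletions will serve, and a hundred donors at hundreds of common sites offer far more than that. A missed deletion cannot make a confirmed one less useful.

I will leave the threshold at 8, book one round of triplicate qPCR for six strong candidates, and stop once three samples are confirmed.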